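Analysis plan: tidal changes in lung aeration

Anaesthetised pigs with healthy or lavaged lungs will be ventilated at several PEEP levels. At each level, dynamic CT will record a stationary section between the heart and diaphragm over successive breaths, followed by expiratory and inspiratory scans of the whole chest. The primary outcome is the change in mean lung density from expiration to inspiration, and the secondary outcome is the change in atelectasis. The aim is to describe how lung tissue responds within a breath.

Subtracting one frame from another compares different tissue, because inspiration moves lung caudally. In this region of the pig, density rises towards the hila by roughly 3 HU/mm, despite what basal collapse might suggest. The incoming tissue is therefore denser, and we expect it to conceal around 5–15 HU of the fall. Findings differ between laboratories, so the analyst will verify the gradient before relying on that expectation.

Gradient. Three adjacent slices will be acquired simultaneously during uninterrupted ventilation, avoiding the extra recruitment of a breath hold. One rule for excluding large vessels and bronchi will apply throughout, as small remnants can distort the means. Inspiratory mean density will be regressed on position to give g in HU/mm, with a cranial increase counted as positive.

Displacement. Expiratory volumes will be deformably registered to inspiratory volumes and the alignment reviewed visually. The section's mean caudal displacement, d, will be calculated in millimetres at every PEEP. Ventral, middle and dorsal bands will also be examined. Movement should be greatest in the middle third after lavage, and in the middle and dependent thirds in healthy animals.

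Estimate. All changes will be inspiration minus expiration:

Tissue change = observed change − g × d.

A positive g with caudal movement makes the estimated fall larger than the observed one. Both values will be reported.

Verification. Because this adjustment lacks direct validation, we will test whether it accounts for the difference between tracked-tissue and fixed-plane changes in the volume scans. Offsets between the section and the whole lung will not serve as a correction, as they can include regional and breath-hold effects.

Reporting. Where g or d is unavailable, falls in density or atelectasis will be labelled as fixed-plane measurements that are probably conservative. Small inspiratory increases in density will be flagged as possibly artefactual.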